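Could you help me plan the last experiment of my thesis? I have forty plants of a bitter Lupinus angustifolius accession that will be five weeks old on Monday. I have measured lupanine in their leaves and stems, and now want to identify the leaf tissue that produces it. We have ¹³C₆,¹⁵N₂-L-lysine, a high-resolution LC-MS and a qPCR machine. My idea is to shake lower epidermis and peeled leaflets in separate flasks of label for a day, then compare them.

Reverse the order, so that you label first and dissect last. Expect peels in medium to lose nearly all their alkaloids within hours, which could make a major source look inactive. Whether death, metabolism or export is responsible is unresolved, so saving the liquid may not rescue the result.

1. Detach whole leaves and feed 5 mM labeled lysine in water continuously through the petioles under normal growth conditions. Give controls unlabeled lysine.
2. Collect three or more leaves each at 0, 6, 10, 18 and 24 hours. Early harvests catch the product before it spreads widely.
3. As you collect each leaf, strip its lower epidermis and immediately freeze both parts separately in liquid nitrogen.
4. The remainder retains upper epidermis. For mesophyll with some veins, attach a piece to a slide, upper side down, freeze it on dry ice and scrape off the exposed tissue.
5. Measure protonated lupanine at m/z 249.196 (unlabeled) and 266.240 (fully labeled). Also measure labeled lysine, whose deaminated fragment may work best. Normalize to tissue mass and an internal standard.
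6. For every harvest, compare labeled lupanine abundance and percent labeling, calculated as 100 × labeled / (labeled + unlabeled). The source should generally be ahead on both, although a large existing pool lowers the percentage.
7. Check precursor supply. If the leading tissue holds no more labeled lysine than the rest, delivery is an unlikely explanation.
8. Address rapid import independently. Run qPCR for lysine decarboxylase and copper amine oxidase on fresh peels and remainders. If possible, add mass spectrometry imaging at 6 and 10 hours.

This approach rests on one cultivar and little replication, so compare unlabeled lupanine before and after incubation before trusting any isolated tissue from your accession. Downstream alkaloids may need longer feeding. If your leaves won't peel, use imaging or laser microdissection.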